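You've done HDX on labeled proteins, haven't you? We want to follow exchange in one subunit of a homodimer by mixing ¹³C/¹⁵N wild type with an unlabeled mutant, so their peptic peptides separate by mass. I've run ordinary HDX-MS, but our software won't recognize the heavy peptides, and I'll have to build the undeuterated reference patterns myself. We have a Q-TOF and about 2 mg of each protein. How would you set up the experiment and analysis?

I haven't run experiments myself, but the approach is sound, and you can measure the undeuterated references directly.

1. Confirm that heterodimers form, ideally by native MS. Random 1:1 mixing leaves half the wild type in homodimers, so use about 1:9 heavy to mutant to put 90% in heterodimers. If subunits swap slowly, try longer incubation or co-refolding.
2. Map peptides using unlabeled protein, then locate the heavy versions at the same retention times, adding 1.003355 Da per carbon and 0.997035 Da per nitrogen.
3. Run undeuterated heavy protein in triplicate. These envelopes already include incomplete labeling.
4. Label for 10 seconds, 1 minute, 10 minutes and 1 hour in triplicate, staying well above the dimer Kd after dilution. Quench at pH 2.5 and 0 °C. At 20 to 50 pmol of heavy protein per injection, the mutant will run out first, so budget it and watch for carryover.
5. Export spectra and subtract the undeuterated centroid from each deuterated centroid, multiplying by charge. HX-Express or a short script will do. Discard overlapping envelopes.

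Include heavy wild type mixed with light wild type at the same ratio as your comparison, plus a maximally deuterated control for back exchange. If the excess mutant swamps the spectra, drop to 1:4 and account for the 20% homodimer contribution.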